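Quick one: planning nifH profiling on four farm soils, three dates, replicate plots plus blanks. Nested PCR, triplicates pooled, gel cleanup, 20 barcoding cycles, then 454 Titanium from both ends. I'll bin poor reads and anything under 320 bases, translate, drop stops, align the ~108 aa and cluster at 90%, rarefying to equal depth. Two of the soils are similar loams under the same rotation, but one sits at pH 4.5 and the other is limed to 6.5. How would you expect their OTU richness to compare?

With texture and rotation matched, pH is the main difference, and it is one of the strongest influences on soil bacterial diversity. At 4.5, acidity, soluble aluminium and poor molybdenum availability work against many nitrogen fixers, leaving a narrower set of tolerant lineages. At 6.5, a much wider range can persist.

Reading from both ends could matter if forward and reverse reads covered different parts of the gene. But the usual nested nifH product is only about 360 bases, so reads of at least 320 cover essentially the same stretch, and you cluster the same 108 or so residues once they are oriented. Both soils also get the same mix of directions, so that won't decide the ranking. Clustering at 90% amino acid identity merges close relatives, but pH tends to sort broader lineages too, and rarefying evens out depth.

I'd expect higher OTU richness in the limed loam, probably on all three dates, with the pH 4.5 soil dominated by fewer, acid-tolerant types.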